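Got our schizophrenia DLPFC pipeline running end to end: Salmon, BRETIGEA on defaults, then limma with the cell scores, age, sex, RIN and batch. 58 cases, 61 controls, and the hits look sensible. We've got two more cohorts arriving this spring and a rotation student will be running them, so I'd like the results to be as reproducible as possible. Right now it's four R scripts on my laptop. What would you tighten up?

I'd turn the four scripts into one version-controlled pipeline that runs from a single command, with your current results as its test case. In priority order:

- Put the code in Git and tag this version before changing anything.
- Lock R packages with renv, and pin R and Salmon in a container. Archive the Salmon index, annotation release and transcript-to-gene map.
- Move paths and settings into one config file per cohort. Spell out the BRETIGEA defaults: 50 markers, combined species, SVD and scaling on.
- Name the cell scores that enter limma. Expect to drop oligodendrocyte progenitors (OPCs), whose markers barely correlate in aged cortex, making the score unstable. Your donors may be younger, so confirm first: look for a median pairwise marker correlation near 0.1 and scores that shift across random marker subsets.
- Stop the run if sample IDs mismatch, covariates are missing or the design isn't full rank. Check recorded sex against XIST and Y gene expression.
- Chain the scripts with targets, or Snakemake if Salmon will run on a cluster, and save a QC report each time.

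Before the new data arrive, write down your expression filter, outlier rules, model and definition of replication. BRETIGEA scores are relative to each dataset, so I'd score and fit each cohort separately, then meta-analyse the effect sizes. Plan a sensitivity analysis with PMI and, where recorded, pH and antipsychotic exposure.

Finally, have the student reproduce your 119-sample result on another machine using only the README. Every question they need to ask belongs in that file.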